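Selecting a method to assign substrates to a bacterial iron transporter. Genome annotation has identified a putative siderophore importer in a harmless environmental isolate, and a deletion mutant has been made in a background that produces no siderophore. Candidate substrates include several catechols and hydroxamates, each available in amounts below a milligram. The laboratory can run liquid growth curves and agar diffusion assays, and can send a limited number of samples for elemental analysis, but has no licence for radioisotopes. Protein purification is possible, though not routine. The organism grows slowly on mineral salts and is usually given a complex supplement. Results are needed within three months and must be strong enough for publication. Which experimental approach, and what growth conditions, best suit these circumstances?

Use iron-limited growth promotion assays comparing parent, deletion and complemented strains. Start the complementation now.

1. Use Chelex-treated mineral salts with purified amino acids and vitamins, restoring non-iron metals. Avoid yeast extract, which supplies iron. Chelex-treated casamino acids (0.2%, one lot) are a fallback, but can contain catechol-like iron carriers your importer might use. Check that parent and mutant match without added siderophore.
2. Titrate EDDHA (or 2,2'-dipyridyl, roughly 50 to 300 µM) until the parent barely grows, confirming rescue by iron.
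3. Screen on agar seeded with washed, iron-starved cells, using 1 to 10 nmol per disc of freshly dissolved candidates.
4. Confirm hits in microplates at 0.1 to 10 µM with three biological replicates. Substrates should feed only the parent and complemented strain.
5. Demonstrate uptake of the best hits by ICP-MS, using siderophores loaded with stable iron-57 and EDTA-washed cells.

If redundant transporters mask the phenotype, purify the binding protein and measure tryptophan quenching, which shows binding but not transport.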